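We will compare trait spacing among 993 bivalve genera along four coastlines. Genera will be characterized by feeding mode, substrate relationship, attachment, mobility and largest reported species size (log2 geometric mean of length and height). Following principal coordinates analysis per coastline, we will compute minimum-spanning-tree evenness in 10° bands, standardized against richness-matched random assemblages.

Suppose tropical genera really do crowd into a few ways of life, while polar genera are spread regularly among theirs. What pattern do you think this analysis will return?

Let's picture the tree. Genera sharing a way of life are joined by short branches reflecting size, while different ways of life require long jumps. Tropical crowding gives us many tiny branches and a few long ones, hence low evenness. Regularly spaced polar genera give more similar branches and higher evenness.

Could maximum size distort that? A largest species twice the typical size shifts a genus by one log2 unit, on a range of roughly eight. With five equally weighted traits, that is about 0.025 in Gower distance, against 0.2 for a categorical change. It mostly shuffles neighbours within clusters and is unlikely to reverse the contrast.

We also need to consider the null. Matching richness removes the effect of simply having fewer genera, but tropical bands probably contain much of each coastline's pool, so random draws will inherit much of their crowding. Tropical scores therefore need not be strongly negative. Small draws from that pool will still be clumped, however, so regularly spaced polar faunas should exceed them.

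We should expect evenness to rise poleward along the coastlines, with tropical bands near or below the random expectation and polar bands above it. The standardized gradient may be weaker than the raw one.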